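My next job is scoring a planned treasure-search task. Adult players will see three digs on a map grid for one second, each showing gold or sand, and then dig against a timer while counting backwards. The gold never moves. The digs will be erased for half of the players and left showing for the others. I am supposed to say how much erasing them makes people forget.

I'll classify every player first, counting as a habitual copier anyone who repeats all three digs on at least half the trials that show sand. Erasing a demonstration brings this out in about one adult in seven. Averaged in, their mistakes pass for general forgetting, yet they have recalled every spot. The habit could come from a different goal or from trouble remembering which digs paid, so dropping them won't isolate memory. I'll compare how common they are in each group, and report them both separately and in the total.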